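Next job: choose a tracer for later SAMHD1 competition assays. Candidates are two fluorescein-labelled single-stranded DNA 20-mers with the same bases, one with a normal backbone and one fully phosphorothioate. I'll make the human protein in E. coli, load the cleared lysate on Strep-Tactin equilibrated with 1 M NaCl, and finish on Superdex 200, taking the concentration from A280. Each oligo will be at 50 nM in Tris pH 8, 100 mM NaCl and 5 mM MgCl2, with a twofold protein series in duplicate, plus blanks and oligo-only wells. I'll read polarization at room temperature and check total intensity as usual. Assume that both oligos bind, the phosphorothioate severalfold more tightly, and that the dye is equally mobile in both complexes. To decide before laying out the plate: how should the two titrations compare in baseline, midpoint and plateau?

Polarization tells me how far fluorescein rotates during its roughly 4 ns lifetime. The free 20-mers should tumble similarly. Once bound to a protein this large, both tumble slowly enough that local dye motion largely sets the reading, and that is equal here.

Could a bacterial nuclease fake the difference? With magnesium present, it would preferentially cut the normal backbone, lowering polarization and mimicking weak binding. It would have to digest a substantial fraction of the tracer, though, which seems unlikely in a short incubation after high-salt Strep-Tactin and gel filtration. I'd see readings falling with time, whereas no binding would give a stable, flat baseline.

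I also consider tracer depletion. At 50 nM, the midpoint for simple one-to-one binding is about Kd plus 25 nM. That compresses the gap if the affinities reach tens of nanomolar, but preserves the order.

I expect about the same baseline and plateau, with the phosphorothioate midpoint severalfold lower, or roughly two wells along for a fourfold difference. I'd extend the series far enough to saturate the normal oligo too. The phosphorothioate should give the same signal window with less protein, making it the more economical tracer.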